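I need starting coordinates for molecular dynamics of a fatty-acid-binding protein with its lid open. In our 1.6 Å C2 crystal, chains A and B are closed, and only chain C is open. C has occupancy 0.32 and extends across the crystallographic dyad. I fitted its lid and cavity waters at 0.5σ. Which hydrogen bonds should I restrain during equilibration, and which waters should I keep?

Rebuild C before choosing either. Its density is mixed with that of its dyad mate, so some lid rotamers and waters may belong to the other orientation. Your restraints would lock in those errors.

First make sure that twinning, a wrong space group or overlooked superlattice reflections do not explain the density. If none does, construct a temporary cell three times as long. Pick an axis along which C, its mate and a vacancy can follow one another without collisions, and verify that the C2 operators generate that lattice. I will assume it is a.

Duplicate A and B at shifts of one and two original a lengths. Include C just once, clear of its mates, and set all chains to full occupancy. Use REINDEX to convert the merged data to (3h, k, l), leaving them one-third complete.

Next comes the part that makes it work. Extend the free-R flags over the entire new reflection list, unmeasured entries included, without changing existing assignments. REFMAC5 will insert calculated values for the absent 2mFo−DFc terms, and C will appear on its own.

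Working near 1.5σ in Coot, fix C and one A/B pair, and rebuild the solvent. In each cycle, overwrite the translated pairs with the corrected pair, refine with NCS restraints, and validate rotamers and geometry. Two-thirds of the terms echo your model, so a good fit proves little and missing waters look weak. Difference peaks retain the old periodicity, so use contacts to decide which copy owns each.

Then collapse to the original cell, removing the duplicates and setting only C and its solvent to 0.33. Run REFMAC5 once against the original data. The method has little track record, so inspect R-free and residual density around the lid. Deposit this model with a description of the disorder, supplying the supercell model and map coefficients alongside.

Start your simulation from the rebuilt C. Keep waters and hydrogen bonds that make chemical sense within that orientation, and leave doubtful contacts unrestrained.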